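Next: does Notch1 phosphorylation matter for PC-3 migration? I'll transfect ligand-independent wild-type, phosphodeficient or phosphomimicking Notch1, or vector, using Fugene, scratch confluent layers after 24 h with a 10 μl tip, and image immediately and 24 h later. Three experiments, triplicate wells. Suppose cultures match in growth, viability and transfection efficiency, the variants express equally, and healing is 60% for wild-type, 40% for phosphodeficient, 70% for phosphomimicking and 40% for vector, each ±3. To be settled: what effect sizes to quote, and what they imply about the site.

A scratch closes through both movement and division. For a gap of roughly 500 μm, 40% closure means that each edge advances about 100 μm in 24 hours, while 60% and 70% mean about 150 and 175 μm. These rough speeds of 4 to 7 μm per hour are plausible for PC-3 cells.

Division could contribute, since PC-3 cells double in roughly 25 to 35 hours. To explain the differences, however, wild-type and phosphomimicking Notch1 would have to supply substantially more cells than the other constructs. Growth and viability match, so proliferation is a shared contribution and does not account for the ranking.

The assay also has adequate range and timing. Even the fastest group leaves 30% of the gap open, and the interval from 24 to 48 hours after transfection falls within the usual period of strong expression. Untransfected cells may dilute the effects, but equal efficiency and expression mean that this should not distort their order.

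The effects to quote are therefore 20 percentage points above vector for wild-type (1.5-fold), 30 points for phosphomimicking (1.75-fold) and zero for phosphodeficient. Relative to wild-type, the phosphodeficient variant lowers closure by 20 points, a third of total closure and the whole of the estimated Notch1 gain. The phosphomimic adds 10 points, or about 17%. If ±3 is the standard error across experiments, each difference has a standard error of about 4 points, making that last increment the least secure and leaving room for slight residual activity in the phosphodeficient variant. The opposing effects of the substitutions support the conclusion that phosphorylation at this site is needed for most or all of the migration promoted by active Notch1 in these cells, while basal closure remains intact. Because the evidence comes from substitutions, phosphorylation itself is inferred rather than directly measured.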